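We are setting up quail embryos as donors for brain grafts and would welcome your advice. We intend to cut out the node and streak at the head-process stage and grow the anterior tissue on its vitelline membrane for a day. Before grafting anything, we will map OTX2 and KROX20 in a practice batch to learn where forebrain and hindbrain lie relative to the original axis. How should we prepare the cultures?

The natural first attempt is to leave the wound open and give the tissue room. In chick, this lets the neural halves collide and fold back into the slot, often mechanically reversing your two markers.

Clear off yolk and saline, ease the edges together, and surround the whole explant with close membrane burns, using a soldering iron at about 250°C. Recheck contact before incubating so the seam can heal.

This rests on chick examples, so pilot the spacing in quail and confirm by filming and staining that OTX2 tissue stays in front.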